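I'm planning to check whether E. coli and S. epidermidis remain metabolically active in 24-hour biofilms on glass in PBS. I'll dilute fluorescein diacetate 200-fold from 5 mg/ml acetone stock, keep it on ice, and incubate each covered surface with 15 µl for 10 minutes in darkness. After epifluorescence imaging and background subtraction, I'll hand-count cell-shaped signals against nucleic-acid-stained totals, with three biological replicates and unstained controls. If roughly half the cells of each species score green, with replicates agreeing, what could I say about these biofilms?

A cell turns green when its esterases cleave fluorescein diacetate and its membrane retains the product, so the first question is whether dead cells could pass that test. Residual esterases and spontaneous hydrolysis can give weak fluorescence, which unstained controls won't reveal. However, damaged cells leak fluorescein, and hydrolysis in solution produces a diffuse haze. With cold working solution, a ten-minute incubation, background subtraction and counting of cell-shaped signals, it is unlikely that dead cells would supply anything near half the population. A heat-killed sample would confirm your threshold. The final acetone concentration, 0.5%, is too low to matter much.

The likelier error runs the other way. The E. coli outer membrane limits dye entry, fluorescein can leak out or bleach, and cells starved in PBS may stain faintly. This could hide some living cells, but it would not undermine the positive ones.

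You could say that both 24-hour biofilms retain a substantial metabolically active population, with roughly half the cells showing esterase activity and dye retention under these conditions. Treat that as an approximate and probably conservative figure. It does not show that the other half are dead or that the green cells can divide, and similar percentages need not mean equal metabolic rates in the two species.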